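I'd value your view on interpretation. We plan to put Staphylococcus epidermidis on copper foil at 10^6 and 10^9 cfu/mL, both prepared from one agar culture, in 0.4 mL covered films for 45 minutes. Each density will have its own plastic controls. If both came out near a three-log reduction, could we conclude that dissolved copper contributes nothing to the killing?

Your inference takes the quantity of dissolved agent as fixed, although the liquid is resting on its source. When whatever is removed from solution can be resupplied, a thousandfold increase in cells need not mean a thousandfold cut in each cell's exposure.

Your foil probably feeds ions into the film as the bacteria bind them, and may kill by contact as well. Either process could give equal reductions, so you risk dismissing dissolved copper even if it does much of the work.

A flat response can occur with agar-grown E. coli between 10^5 and 10^9 cfu/mL, where survivors simply rise in proportion to the inoculum. Its cause is untested, laboratories get mixed results, and your organism may differ. The most you could claim is that density has little effect under your conditions. To support that, add an intermediate density and run all three together from at least three independent cultures. Keep contact time and pre-culture identical, since both matter more in E. coli, with broth-grown cells the hardier. Report the slope of reduction against log density with its confidence interval, and leave the mechanism open.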